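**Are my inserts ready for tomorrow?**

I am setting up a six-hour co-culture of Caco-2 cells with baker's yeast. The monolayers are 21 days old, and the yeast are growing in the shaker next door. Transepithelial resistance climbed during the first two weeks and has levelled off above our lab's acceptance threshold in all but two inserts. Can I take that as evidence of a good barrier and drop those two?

**Best answer**

Keep the inserts that have reached a stable value above your threshold, and drop the other two. Just make sure you are comparing the right quantity: subtract the resistance of a cell-free insert, then multiply by membrane area to get Ω·cm². Repeat the measurement just before dosing, with your usual temperature and electrode position, and spread the accepted inserts evenly among treatments.

A climbing resistance becomes misleading once live yeast are on the cells. For roughly six hours, harmless and pathogenic species alike tend to push it up, perhaps by collecting on the surface, and this can conceal junctions that are coming apart. Your yeast are still in the shaker. They cannot have contributed to these readings, so the climb and plateau have their normal meaning: the monolayers have matured.

Tomorrow, after inoculation, follow the barrier by the passage of a tracer such as Lucifer Yellow, ideally extending the run to at least seven hours. For today's decision, resistance is the right measurement.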